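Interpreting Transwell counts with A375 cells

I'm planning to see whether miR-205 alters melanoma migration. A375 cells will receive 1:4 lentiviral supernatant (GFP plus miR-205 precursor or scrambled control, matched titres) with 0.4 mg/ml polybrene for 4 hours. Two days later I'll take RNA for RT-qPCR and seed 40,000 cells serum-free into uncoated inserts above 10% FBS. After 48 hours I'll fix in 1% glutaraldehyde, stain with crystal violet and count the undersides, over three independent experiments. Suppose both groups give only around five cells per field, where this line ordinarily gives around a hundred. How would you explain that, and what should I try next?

Polybrene is a polycation that helps virus attach by reducing charge repulsion at the cell surface, and in excess it damages membranes. It is normally used at about 4 to 8 µg/ml. Your 0.4 mg/ml is 400 µg/ml, or 50 to 100 times that, and four hours is long enough to expect serious toxicity.

The likeliest explanation is therefore that you would be seeding dead or injured cells. A twentyfold fall that also appears with the scrambled control points to something both groups received. Could lentiviral infection or precursor overexpression itself be responsible? Either can modestly affect behaviour, but A375 cells generally tolerate transduction and still migrate, so the polybrene is a much stronger suspect. Matched titres make the groups comparable, but with both at five cells per field there is almost no room to detect inhibition. The result would tell you nothing about miR-205, even if RT-qPCR confirmed overexpression.

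First check whether 0.4 mg/ml was meant to be the stock concentration. Then run a pilot with untreated cells, polybrene alone at 8 and 400 µg/ml, and scrambled virus with 8 µg/ml, measuring viability, attachment and migration. If untreated cells also fail, check that the inserts have 8 µm pores and that the serum gradient is correct. Once the scrambled control approaches a hundred cells per field, repeat the comparison at the lower dose, seeding 40,000 viable cells and collecting fresh RNA.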